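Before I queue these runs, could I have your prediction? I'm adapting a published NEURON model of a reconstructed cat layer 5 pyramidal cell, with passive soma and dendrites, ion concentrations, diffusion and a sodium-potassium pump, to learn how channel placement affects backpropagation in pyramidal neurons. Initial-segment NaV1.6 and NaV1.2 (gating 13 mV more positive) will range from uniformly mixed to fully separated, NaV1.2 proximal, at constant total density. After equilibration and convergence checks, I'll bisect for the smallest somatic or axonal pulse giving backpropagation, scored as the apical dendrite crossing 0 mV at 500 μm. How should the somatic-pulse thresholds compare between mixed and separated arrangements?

My first thought is that separation moves the more easily activated NaV1.6 away from the soma's electrical load and leaves NaV1.2 beside it, which could shift the current needed to fire the initial segment. But your search only measures that shift if firing is what carries the dendrite past 0 mV.

So can it, with a passive soma and dendrites? From a rest of roughly −70 mV, you need about 70 mV of depolarization at 500 μm. The initial segment makes a spike of perhaps 100 mV, but that thin piece of axon has to charge a large soma with no sodium channels of its own. The spike will already be reduced there, and the apical cable will filter such a brief event much further. I'd roughly expect a few to a few tens of millivolts at your recording site, well short of the criterion. The pump and diffusion supply no regenerative current to help.

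With axonal pulses, then, you'll probably find no threshold in any sensible range. With somatic pulses, a high enough upper bound will eventually give a crossing, because the electrode itself charges the dendrite while forcing the soma to unphysiological voltages. The initial segment will have fired at a much lower current in every arrangement, and its contribution will be small beside the injected charge. Bisection will converge neatly on a number set mainly by cable properties.

Before queuing, plot the dendritic voltage just below and just above spike threshold for both extreme arrangements, and put the cutoff inside that jump. If you want regenerative backpropagation, add somatic and dendritic sodium and potassium channels.

As written, I predict nearly identical, very large somatic thresholds for the mixed and separated arrangements, or no threshold for either if you cap the current. That would not tell you whether placement matters in real pyramidal neurons.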